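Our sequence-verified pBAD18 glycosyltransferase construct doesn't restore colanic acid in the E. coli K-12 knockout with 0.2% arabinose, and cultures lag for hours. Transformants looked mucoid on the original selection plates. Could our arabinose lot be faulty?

I doubt it. The lag suggests that the arabinose is working and that 0.2% induces a toxic amount of enzyme. Mucoid colonies on the selection plates, assuming those had no arabinose, suggest that leaky expression already complements the knockout. Too much glycosyltransferase can cut polysaccharide to knockout levels, mimicking failed rescue. The mechanism is uncertain, but excess enzyme may aggregate, stress the membrane or tie up the lipid carrier that cell wall synthesis also needs.

Retransform and keep the cells on 0.2% glucose to repress the promoter. Wash off the glucose, which suppresses the leak you may need, then compare no arabinose with 0.0002%, 0.002%, 0.02% and 0.2%, plus a glucose control. Test the parent and knockout, each with either empty vector or the construct, and match the medium and temperature of the original plates. Look at the uninduced cells first. If they rescue reproducibly and the empty vector knockout stays nonmucoid, that is valid complementation. If inducing the construct lowers the parent's production or growth relative to empty vector, failed rescue at that dose doesn't count against the gene. Use the lowest dose that approaches parental production with normal growth.

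The same experiment tests the alternatives. If empty vector cells also lag, suspect arabinose sensitivity in the host or a contaminated stock. Check the genotype, since araD mutants that retain araA and araB accumulate a toxic intermediate, and try a fresh, filter-sterilised solution. If the empty vector parent makes little colanic acid either, your assay conditions are the problem. K-12 generally makes little in broth at 37 °C, so use plates at 20 to 30 °C for two or three days. If the empty vector knockout is mucoid, recheck the strain by PCR.

Confirm rescue by measuring fucose or uronic acid in the extracted polysaccharide, harvested at a comparable growth stage and normalised to cell density, because slow growth alone can make yields look low. Low arabinose doses can also induce only some of the cells, so if results are patchy or no dose works, move the gene to a low-copy vector or a single chromosomal copy under its operon's promoter. If rescue stays partial at every dose, check for polarity on downstream genes and remove any resistance cassette.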